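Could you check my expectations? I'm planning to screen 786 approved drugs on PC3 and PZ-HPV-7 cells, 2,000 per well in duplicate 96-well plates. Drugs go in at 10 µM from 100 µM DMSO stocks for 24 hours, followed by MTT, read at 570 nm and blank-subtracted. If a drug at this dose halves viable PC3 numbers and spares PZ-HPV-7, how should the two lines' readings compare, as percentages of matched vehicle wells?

Let's put the ideal result on the board first. If MTT signal tracks viable cell number, we get about 50% of vehicle for PC3 and 100% for PZ-HPV-7. That assumes the vehicle wells hold healthy cells.

Now we work out the dilution. Going from 100 µM to 10 µM is one in ten, so stocks in neat DMSO leave 10% DMSO in every well. Cells generally tolerate roughly 0.1 to 0.5%. At 10% for 24 hours, we should expect arrested growth, membrane damage and extensive death in both lines, probably to different degrees.

Can matched vehicle wells rescue us? They would correct for a small solvent effect, but here we lose most of the signal. With only 2,000 cells seeded, absorbance is already modest. As a rough illustration, if a healthy well gives 0.2 above blank and DMSO cuts that to 0.02, our hit must appear as a further drop of 0.01, comparable to ordinary well noise. Any surviving difference would also describe drug action on badly injured cells.

As written, then, we should expect both lines to read near blank with drug or vehicle, giving erratic percentages instead of a dependable 50% versus 100%. We need 10 mM stocks diluted a thousandfold to give 0.1% DMSO, using a 100 µM intermediate in medium if convenient. If only 100 µM DMSO stocks exist, we must screen at about 0.1 to 0.5 µM. Once vehicle wells match untreated wells, a drug with the effect you describe should read about 50% and 100%.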